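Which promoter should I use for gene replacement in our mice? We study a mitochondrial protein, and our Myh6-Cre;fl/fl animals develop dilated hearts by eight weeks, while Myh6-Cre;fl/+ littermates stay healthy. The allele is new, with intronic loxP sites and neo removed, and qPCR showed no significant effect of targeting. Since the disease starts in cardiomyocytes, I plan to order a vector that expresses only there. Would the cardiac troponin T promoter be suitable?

**Best answer:** It suits cardiomyocytes, but hold the order until you have examined fl/fl mice without Cre. Your sick animals carry two modified copies in every organ, whereas your controls have a wild-type copy. A floxed allele can be nearly null before recombination, even with intronic sites and no neo, and qPCR can miss this because an RNA fragment does not prove that protein is made. The heart disease could therefore start elsewhere, beyond your vector's reach.

Intercross Cre-negative heterozygotes and see whether about a quarter of the pups are homozygous. Most importantly, measure their cardiac protein before disease onset and their heart dimensions at eight weeks, alongside wild types and both existing groups.

If both measures are normal, map Cre activity with a reporter and proceed. If the mice are mildly affected, only the extra damage with Cre reflects local deletion. If they are equally sick, you have a constitutive hypomorph, meaning that gene function is reduced throughout the body. Cardiomyocyte rescue would then be a test of where the gene acts, and it might fail with any cardiac promoter.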